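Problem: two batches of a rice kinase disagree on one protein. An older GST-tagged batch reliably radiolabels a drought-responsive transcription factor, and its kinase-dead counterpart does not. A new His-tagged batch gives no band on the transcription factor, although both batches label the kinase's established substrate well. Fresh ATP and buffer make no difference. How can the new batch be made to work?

The extra activity tracks with GST, so the new batch may be fine. A fusion preparation can have broader specificity than the kinase itself. The dead mutant cannot reveal this, because it loses genuine and tag-enabled activity alike.

Split the older batch. Cleave one half, remove GST and protease, and mock-treat the other. Assay both substrates side by side at equal enzyme molarity, within the linear range. If cleavage eliminates only transcription factor labelling, record that activity as dependent on the tagged preparation. If both signals persist, investigate the new batch. If both vanish, suspect damage during cleavage.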